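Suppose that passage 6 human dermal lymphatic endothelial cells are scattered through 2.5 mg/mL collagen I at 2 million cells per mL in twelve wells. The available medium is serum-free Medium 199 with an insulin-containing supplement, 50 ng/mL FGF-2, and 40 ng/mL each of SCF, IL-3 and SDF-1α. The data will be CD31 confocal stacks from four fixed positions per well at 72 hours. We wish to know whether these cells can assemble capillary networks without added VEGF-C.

Put 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin into that medium before it first touches the gels. The reason follows from what an endpoint image records.

Isolated cells start with no tubes, so tube area at 72 hours equals area formed minus area lost. For blood endothelium, the five factors leave a healthy balance. For lymphatic cells, they leave mostly cords, which appear to dismantle. A low reading therefore cannot establish that VEGF-C is required.

If contraction and regression signals undo assembly, restraining them should improve the balance. Hence we raise cyclic AMP with forskolin and IBMX, inhibit p38 with SB239063, and limit tubulin deacetylation with tubacin. Losses may occur throughout assembly, so treatment starts immediately and continues through the 48-hour medium change. Expect connected branches with open lumens at 48–72 hours, without VEGF-C or phorbol ester.

This mechanism remains a hypothesis, and the benefit, described by one laboratory, is unquantified. Since an endpoint cannot separate formation from loss, film treated and factors-only wells from seeding, then reslice the stacks to verify lumens.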